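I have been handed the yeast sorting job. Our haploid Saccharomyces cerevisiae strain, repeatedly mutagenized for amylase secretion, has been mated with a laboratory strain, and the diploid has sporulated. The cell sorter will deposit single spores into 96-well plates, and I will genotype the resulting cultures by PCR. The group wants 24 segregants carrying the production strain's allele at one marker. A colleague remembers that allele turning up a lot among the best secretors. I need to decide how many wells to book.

First I need to measure how common the allele is among unselected, viable segregants of this diploid. That fraction, p, drives the whole budget. It is tempting to assume one half and type 48 cultures, but repeated mutagenesis can leave translocations and harmful mutations. If those kill spores, linked alleles can become scarce. The sorter may choose spores impartially, but I can only genotype wells that grow.

My colleague's recollection does not supply p. An allele can be enriched among the best secretors and still be rare overall.

I will therefore type a pilot of 50–100 cultures, without regard to secretion, and calculate p with its binomial interval. I will also record the fraction of wells that establish. If there is no time for a pilot, I will budget pessimistically and keep spare spores frozen.

On average I will need 24/p cultures. For about 95% assurance, I want the smallest n satisfying np − 1.645√(np(1−p)) ≥ 23.5. Supposing p were 0.30, that would mean 80 on average and 104 for assurance. I will repeat the calculation at the lower confidence limit, which would raise the number to 159 if that limit were 0.20.

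Next I divide by the establishment rate. If half the wells grew, the cautious booking would be 318 wells, or four plates.

I must avoid adding a bias of my own. I will wait for slow growers and type every culture on each plate I use, with both parents as PCR controls.

Finally, I will compare the observed fraction and its interval with my planning value. This diploid may turn out to segregate evenly, and a skew would not by itself prove that rearrangements were responsible. Either way, I cannot borrow the fraction from someone else's cross.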